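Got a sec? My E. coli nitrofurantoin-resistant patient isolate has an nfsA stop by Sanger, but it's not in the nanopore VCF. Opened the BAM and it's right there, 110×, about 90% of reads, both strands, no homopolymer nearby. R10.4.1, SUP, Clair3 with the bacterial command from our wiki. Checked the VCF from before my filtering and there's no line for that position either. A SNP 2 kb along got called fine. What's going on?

Check whether the wiki command includes `--haploid_precise`. Clair3 uses a diploid model, and that flag keeps only calls it considers homozygous. Even well-supported SNPs can be classed as heterozygous, so your stop was probably dropped that way before your own filtering.

Rerun a few kb around nfsA using `--bed_fn`, with the haploid flag removed and `--print_ref_calls` added. If the site comes back as 0/1, that's the cause. Keep the flag for routine calling, because accepting all heterozygous calls, as `--haploid_sensitive` does, tends to add more errors than it fixes. Instead, also run bcftools mpileup and bcftools call with `--ploidy 1` on the same BAM. Restore a dropped SNP when bcftools calls it and the allele fraction is at least about 0.8 with both strands agreeing, reviewing intermediate calls separately.

If it comes back as RefCall, the network saw the variant and rejected it. Check that the Clair3 model matches your basecaller version, and compare pileup.vcf.gz with full_alignment.vcf.gz to see which stage lost it. A dense patch of neighbouring differences can also trip it up, in which case a closer reference helps. If there's still no line, check the reads' mapping quality, since your viewer may show alignments that Clair3 ignores.

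As a fallback, read the gene from a Flye assembly. With Sanger and both strands agreeing, you can report the stop now. Do rerun the whole genome with both callers, because the same problem could be hiding changes in nfsB or ribE.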